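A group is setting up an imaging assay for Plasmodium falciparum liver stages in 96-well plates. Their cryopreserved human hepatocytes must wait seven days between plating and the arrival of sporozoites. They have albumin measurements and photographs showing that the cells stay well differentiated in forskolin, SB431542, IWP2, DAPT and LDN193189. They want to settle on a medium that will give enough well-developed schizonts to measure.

Each schizont in an image is the outcome of two processes. A parasite entered a permissive cell and survived, which determines the count, and it then grew, which determines the area. Albumin measures neither. Additives also act on interconnected pathways, so their separate effects need not add up. Indeed, this cocktail preserves differentiation and contains three individually helpful compounds, yet it will probably give fewer, smaller schizonts than B27 medium alone. The medium must therefore be built from parasite measurements.

Permissiveness fades within days in conventional serum-containing medium, so the base should be serum-free Williams' E plus B27, which delays that loss by about a week.

Because the endpoints respond separately, add one compound for the endpoint you need. Use 0.5 µM IWP2 for size, DNA content and the maturation marker MSP1, 10 µM SB431542 for counts and MSP1, or 5 µM DAPT for counts and size. Because the medium also matters after invasion, treat from the day after plating, refresh daily, and resume after the three-hour inoculation.

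Size differences take time to emerge, so image on days five and seven. Score counts, HSP70-defined area, DAPI and MSP1 separately, and count host nuclei, since cell loss also lowers parasite numbers. Measure about 100 schizonts per well and compare medians across at least three independent experiments.

A mixture's performance cannot be calculated from its parts, so measure it with the same donor and sporozoite batch as its controls. For your chosen endpoint Y, keep it only if:

Y(mixture) > max[Y(base), Y(best single ingredient)].

Finally, if Wnt inhibition explains the IWP2 benefit, activation should do the opposite. Check that 3 µM CHIR99021 shrinks day-five schizonts without changing counts.

The evidence against the cocktail is limited and comes chiefly from one strain, and direct drug effects on the parasite remain possible. Include cocktail wells to measure the penalty in your own cells.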